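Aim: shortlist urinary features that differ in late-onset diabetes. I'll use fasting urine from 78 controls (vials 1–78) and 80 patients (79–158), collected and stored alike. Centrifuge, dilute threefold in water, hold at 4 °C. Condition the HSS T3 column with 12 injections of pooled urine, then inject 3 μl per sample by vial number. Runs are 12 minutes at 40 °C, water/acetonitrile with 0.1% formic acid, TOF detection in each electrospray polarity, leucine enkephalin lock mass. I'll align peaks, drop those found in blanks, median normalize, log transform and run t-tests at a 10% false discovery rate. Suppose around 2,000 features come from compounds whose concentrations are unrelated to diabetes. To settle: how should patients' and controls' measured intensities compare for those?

I start with the timing. At 12 minutes each, 158 injections take about 32 hours per polarity. Injecting by vial number puts controls in the first 16 hours and patients in the next 16, so anything that changes with time will look like diabetes.

Could instrument drift be large enough? With about 79 people per group, the standard error of a difference is 0.16 standard deviations, so a shift of 0.32 reaches nominal significance. If between-person scatter is roughly 0.5 in natural log units, that means an intensity change of about 17%. As urinary salts and other residues foul the source, I would consider feature-specific changes of roughly 10–30% plausible, which is the same scale. Patients' vials also wait 16 hours longer if loaded together. At 4 °C that probably matters only for labile compounds, but it follows the same group boundary.

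Do the safeguards cover this? Conditioning takes 2.4 hours and settles the early changes, but fouling continues. Lock mass corrects mass, and alignment corrects retention, while neither restores response. Median normalization removes shared drift but leaves compounds that drift differently from the median. False discovery control cannot help, because the measured differences are real, although their origin is analytical.

So I expect many of those 2,000 features to read systematically higher or lower in patients despite equal underlying concentrations. Tens to hundreds could reach the shortlist, depending on the actual drift, and its false fraction could far exceed 10%. I would randomize preparation and injection order in blocks balanced for patients and controls, inject pooled urine every 5–10 samples, and use those injections to correct each feature's drift and discard unstable features. In vial order, disease and run time cannot be reliably separated.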